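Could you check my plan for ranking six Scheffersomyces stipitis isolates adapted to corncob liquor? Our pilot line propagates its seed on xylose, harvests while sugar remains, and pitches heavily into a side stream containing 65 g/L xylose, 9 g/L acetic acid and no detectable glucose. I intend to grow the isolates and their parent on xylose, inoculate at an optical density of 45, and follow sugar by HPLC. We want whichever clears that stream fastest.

Grow all seven inocula on xylose, as you propose, because that reproduces the state in which your pilot cells start work.

Xylose-grown seed can mislead when production cells consume glucose first and must then induce xylose metabolism in the presence of acid. An isolate that excels at that transition can look ordinary once induced, so such a process calls for comparing glucose-grown and xylose-grown seed. Your cells go from xylose into a stream without glucose. They never make the transition, and a glucose preculture would not inform your choice.

Harvest at a matched growth stage, wash, and pitch promptly into replicate flasks at your process concentrations, holding pH and aeration equal. Divide the xylose consumed per liter by elapsed time and mean biomass concentration. Use one interval for all flasks, starting at pitching and ending before any runs out. Rank these rates against the parent and record ethanol yield. Then run the leaders in the actual side stream, checking uptake per liter as well as per gram of cells.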